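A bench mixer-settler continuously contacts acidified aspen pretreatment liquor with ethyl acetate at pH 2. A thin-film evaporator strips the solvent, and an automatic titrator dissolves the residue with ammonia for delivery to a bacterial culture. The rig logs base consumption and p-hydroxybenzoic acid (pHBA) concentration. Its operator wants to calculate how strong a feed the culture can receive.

The titrator neutralizes every acid present. For P moles of pHBA and A equivalents of other acids, it delivers P + A moles of ammonia. Ammonium per substrate is therefore R = 1 + A/P, and supplying pHBA at concentration C brings R × C ammonium before pH control.

At pH 2, most carboxylic acids are uncharged and many extract, so R can approach four. Inhibition then outweighs any additional aromatics.

Stronger feeds thus require smaller A/P. Extract near pH 5.5, where stronger acids should remain aqueous, and back-extract into plain water before concentrating. Verify recovery, and check the logs for R near 1.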